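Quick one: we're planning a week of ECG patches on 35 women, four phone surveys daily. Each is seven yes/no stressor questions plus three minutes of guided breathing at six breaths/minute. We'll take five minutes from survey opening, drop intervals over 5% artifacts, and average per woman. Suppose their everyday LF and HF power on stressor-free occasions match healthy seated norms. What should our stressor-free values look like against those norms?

The comparison depends on what the women are doing during the recorded five minutes. Seven yes/no questions take roughly half a minute, so the three minutes of guided breathing will fall inside the window and occupy about 60% of it. Seated norms ordinarily describe spontaneous breathing at around 12 to 20 breaths per minute, which places respiratory sinus arrhythmia in the HF band, 0.15 to 0.40 Hz.

Six breaths per minute is 0.10 Hz, within the LF band of 0.04 to 0.15 Hz. The exercise therefore moves the respiratory oscillation from HF into LF. It also enlarges that oscillation, because this rate is close to the baroreflex resonance. As a rough illustration, an eightfold LF increase during pacing, diluted by two ordinary minutes, would give about five times the usual LF power. Even partial adherence would leave an obvious excess.

HF is less predictable. It loses its main respiratory contribution during pacing, but retains power from the unpaced minutes and gains some from harmonics of the large slow oscillation. The artifact filter will not remove the problem, since these are real sinus beats, and averaging will preserve it because the exercise occurs at every survey.

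The stressor-free values should therefore show LF well above seated norms, roughly severalfold, with HF probably somewhat lower or near normal and a markedly raised LF/HF ratio. That pattern would reflect the breathing exercise and would not indicate stress or sympathetic dominance. To estimate everyday values, use the five minutes before the prompt from the continuous ECG, preferably restricted to seated, still periods, or delay the exercise until the measurement window has closed.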